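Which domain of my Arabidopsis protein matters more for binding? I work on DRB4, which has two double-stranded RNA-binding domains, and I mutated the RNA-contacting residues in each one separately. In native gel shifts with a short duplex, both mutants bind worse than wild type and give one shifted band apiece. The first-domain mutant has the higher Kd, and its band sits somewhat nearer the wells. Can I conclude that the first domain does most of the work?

Ranking the domains now could credit RNA contacts with a difference that comes from protein assembly. When binding domains also mediate self-association, inactivating one can produce a larger, slower complex despite weaker binding, apparently because the protein multimerizes. Even a lone band may hold several copies. This behavior is known from human TRBP in vitro, but it is not universal among related proteins, so DRB4 needs its own test.

Rerun both mutants beside low and high concentrations of wild type. Band position also reflects charge and shape, so follow with gel filtration of each protein-RNA mixture at three or more protein concentrations covering the rise in binding. Immunoblot the fractions, and inject RNA and protein separately as controls. A peak that elutes progressively earlier suggests multimers, whereas a stationary one suggests a defined complex. Use light scattering if the copy number stays unclear.

Rank the domains by RT ln[Kd(mutant)/Kd(wild type)] only when the complexes share a stoichiometry. Failing that, list apparent affinities with sizes and test the ranking using isolated domains shown to be monomeric.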